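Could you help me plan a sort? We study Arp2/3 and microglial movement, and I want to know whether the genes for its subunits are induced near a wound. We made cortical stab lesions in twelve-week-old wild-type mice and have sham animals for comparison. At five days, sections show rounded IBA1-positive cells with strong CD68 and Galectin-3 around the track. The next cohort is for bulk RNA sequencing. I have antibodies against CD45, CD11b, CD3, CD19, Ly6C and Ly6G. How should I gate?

A CD11b/CD45 gate works as long as microglia keep enough CD11b to stand clear of background. That can break down when they lack Arp2/3 during development, since reactive cells may then remain CD45-low while a subset becomes very dim for CD11b. Your mice are wild type and reached adulthood before the lesion, so that cause is absent. Use the conventional gate, and expect CD11b to stay strong while CD45 probably rises near the wound.

1. Perfuse the mice and dissect equal pieces of cortex from the lesion and the matching sham site. Keep the tissue cold during preparation to limit gene induction from handling. Process both groups on each sorting day.
2. Stain with your panel and a viability dye. Prepare single-stain compensation controls and fluorescence-minus-one controls for uncertain boundaries.
3. Select live, single CD45-positive cells. Remove those positive for CD3, CD19, Ly6C or Ly6G, since the wound admits blood leukocytes.
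4. Gate microglia as CD11b-positive with low to intermediate CD45. Give the upper CD45 boundary the most attention. A box fitted tightly to sham cells may cut off responding microglia, while an overly generous one will admit CD45-high macrophages. View both groups before fixing it.
5. Record microglial frequency and median CD45 and CD11b for each mouse. Check purity on a small sorted aliquot, then collect similar numbers of microglia per animal into lysis buffer.
6. Prepare one library per mouse, balancing groups across batches. Compare lesion with sham using a count-based differential expression model, and report fold changes and adjusted p-values for the Arp2/3 subunit genes.

Your main limitation is that recruited monocytes can lose Ly6C as they mature and overlap with reactive microglia. Surface staining alone cannot prove that every sorted cell was resident, so a firm claim about origin would need fate mapping.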